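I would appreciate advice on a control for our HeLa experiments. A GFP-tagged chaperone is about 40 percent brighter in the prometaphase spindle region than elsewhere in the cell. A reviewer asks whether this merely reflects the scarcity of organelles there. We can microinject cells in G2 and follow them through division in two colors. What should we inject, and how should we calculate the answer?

Begin with a nonreactive polyethylene glycol (PEG) bearing a red dye. Most people would reach for dextran matched to the chaperone's size, but in worm embryos dextran accumulates around the spindle while PEG and free fluorescent proteins do not. Switching dextran sizes offers little escape. If your reference accumulated by 40 percent, the correction would remove your entire effect.

This difference is sparsely documented and unexplained, and HeLa cells have a fully open mitosis, so qualify the probe in your own cells.

Inject PEG alone, trying 20–40 kDa, and confirm that G2 nuclei exclude it. After the envelope disperses, look for a steady spindle-to-cytoplasm ratio close to one. Compare this with cells expressing plain GFP, which checks the final level but not the arrival time. If PEG clearly exceeds GFP, try another label or polymer.

Then inject your chaperone line. Once the red signal is steady, calculate E = (green spindle/green cytoplasm)/(red spindle/red cytoplasm), using background-subtracted means. Give the reviewer both ratios and E. Values consistently above one argue against available space alone, though they do not demonstrate a specific interaction.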